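Leaves soaked in streptomycin are slow to clear the protective pigment zeaxanthin after bright light. The drug is given to stop protein synthesis in chloroplasts, yet the enzyme that clears the pigment is made elsewhere and seems to be affected indirectly. A blocker's reach can extend to processes that were assumed untouched.

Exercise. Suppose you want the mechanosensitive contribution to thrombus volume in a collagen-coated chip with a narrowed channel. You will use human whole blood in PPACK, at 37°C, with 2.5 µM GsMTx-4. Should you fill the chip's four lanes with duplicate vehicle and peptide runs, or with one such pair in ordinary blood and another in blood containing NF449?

Solution. Duplicates would credit one target with the drug's whole effect, including any on neighbouring processes. The neighbour here, corresponding to pigment clearance, is the ATP-gated channel P2X1. It supports thrombus growth in whole blood, and this dose reduces its calcium responses by about 40%. Suspect an overestimate, although its size in a narrowed channel is unknown.

Choose the second layout. In leaves the side process is simply measured, but here it feeds your readout and needs silencing. Use 1 µM NF449, having checked that it abolishes calcium responses to 10 µM α,β-methylene ATP in apyrase-treated washed platelets. Then compare NF449 plus GsMTx-4 against NF449 alone.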